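When you assemble purified farnesylated human GBP1 on liposomes with GDP·AlFx, the lipid extract changes the product. GBP1 coats Avanti porcine brain polar lipid (BPL), but mostly forms free polymers beside Sigma bovine Folch fraction I. These polymers pellet even without liposomes, so choosing any anionic brain extract and relying on co-sedimentation can make you mistake free polymers for coats.

Use BPL for stable coats. Adding 25% cholesterol to Folch also restores binding, though continuous coating is not established. Adding 10% phosphatidylserine or 10% PI(4,5)P2 fails, so a simple shortage of negative charge is not the cause. Membrane fluidity and elasticity are possible explanations, as is the quality of a particular extract.

Results on this lipid preference differ between labs, so check it with your own material.

Start with 10 µM protein and 0.5 mg/ml liposomes extruded to 100 nm, in magnesium-containing buffer. Activate with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. Prepare reactions with your intended lipid, with BPL and without liposomes, then dilute them tenfold and compare them by negative-stain electron microscopy. A coat is a fringe roughly 30 nm thick that follows the vesicle outline. Free polymers are discs roughly 60 nm across, or stacks of them.

- If your lipid is coated, keep it.
- If only BPL is coated, switch to it, or add 25% cholesterol to your lipid and retest.
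- If neither is coated, look at the lipid-free sample. Try fresh lipids if it contains polymers, and check farnesylation and activation if it does not.

One way to confirm binding is FRET between Alexa Fluor 488 on GBP1 Q577C and 0.5% rhodamine-PE in the liposomes, compared with a nucleotide-free control.

For other GBPs or lipid mixtures, where this preference is not established, run the same comparison. For a protein that stays soluble when activated without liposomes, ordinary co-sedimentation still shows binding, though not whether a continuous coat forms. It also suffices when you only need to know whether large assemblies form.

To make GBP1 coats, start with BPL, include a liposome-free control, and confirm by imaging that the protein is on the membrane.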